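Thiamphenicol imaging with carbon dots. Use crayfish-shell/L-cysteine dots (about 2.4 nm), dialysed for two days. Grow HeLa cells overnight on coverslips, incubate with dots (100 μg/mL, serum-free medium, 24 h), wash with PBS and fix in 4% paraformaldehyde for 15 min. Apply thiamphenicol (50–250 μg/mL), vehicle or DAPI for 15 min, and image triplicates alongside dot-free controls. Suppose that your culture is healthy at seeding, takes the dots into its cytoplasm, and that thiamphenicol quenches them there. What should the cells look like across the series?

A misleading result here would be a series that dims, or cells that look damaged, for a reason unrelated to quenching. Working backwards, the step least visible to the controls is the 24 hours in serum-free medium, because vehicle and dot-free coverslips share it. Serum withdrawal can slow growth and cause retraction or detachment. To spoil the series, however, it would have to leave few intact cells to image. Healthy HeLa cells generally tolerate a day without serum, and 100 μg/mL is a modest dose for dialysed carbon dots. Somewhat sparser or leaner cells are plausible, but widespread rounding is unlikely, and any effect would be shared across doses.

A second possibility is that such small dots leak out after fixation, imitating quenching. Loss would need to be nearly complete to erase the signal, or to rise with thiamphenicol concentration to create a false trend. Dots held in vesicles or crosslinked through surface amines should be substantially retained, and the vehicle coverslips undergo the same 15-minute soak. Paraformaldehyde also leaves membranes permeable enough for a small drug to enter. Since the cells are already fixed when thiamphenicol arrives, drug toxicity cannot alter their shape or uptake.

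The cells should therefore show their brightest cytoplasmic fluorescence with vehicle, possibly punctate and concentrated around darker nuclei, and become progressively dimmer from 50 to 250 μg/mL at fixed imaging settings. The decline need not be linear or reach complete darkness. Bright-field outlines should remain similar throughout, with mostly attached, spread cells. The separate DAPI coverslips should show intact blue nuclei, while unstained dot-free controls should show only weak autofluorescence.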